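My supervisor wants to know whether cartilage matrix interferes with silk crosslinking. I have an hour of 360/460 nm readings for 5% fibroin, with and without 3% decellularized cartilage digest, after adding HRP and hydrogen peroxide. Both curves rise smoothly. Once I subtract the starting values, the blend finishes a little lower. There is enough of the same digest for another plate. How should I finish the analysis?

Use that plate before you report interference. Matrix fluorescence can fade for roughly ten minutes after HRP and peroxide are added, more deeply at higher peroxide doses. A smoothly rising blend can conceal this, and neither starting values nor peroxide-free blanks account for it.

Repeat both formulations beside 3% digest alone, dosing all three identically. Include digest without HRP to track drift, and read at least every five minutes.

Subtract starting values to obtain the silk curve, S(t), and blend curve, B(t). For the digest, locate the bottom of the averaged trace, tmin, and calculate E(t) = F(t) − F(tmin) from there onward. Compare B(t) with S(t) + E(t). They need not agree, so subtracting digest from blend may not isolate silk crosslinking.

Next, add the digest's loss, D = F(0) − F(tmin), to the blend's plateau. If that closes your gap, interference is unresolved. This check is rough because the loss within blends is unknown.

The dip is not established for every tissue. If your digest shows none, keep your original subtraction.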